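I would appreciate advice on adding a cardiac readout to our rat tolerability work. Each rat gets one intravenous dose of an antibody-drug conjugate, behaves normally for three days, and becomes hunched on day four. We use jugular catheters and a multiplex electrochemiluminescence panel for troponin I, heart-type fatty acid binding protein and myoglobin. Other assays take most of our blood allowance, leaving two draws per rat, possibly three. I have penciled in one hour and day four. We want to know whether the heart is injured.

Move those draws to about 24 and 48 hours, and spend the third at 6–8 hours.

Your panel detects proteins that have recently leaked from cells. At one hour, damage may not have begun. By day four, leakage may have subsided and the proteins cleared, although the heart remains damaged. Following the same rat on a sensitive instrument does not help if both draws fall outside the rise.

1. Confirm the earliest onset of signs from your pilot records. If any dose group starts to sicken near 24 hours, bring that draw forward.
2. Protect both main draws. Troponin may fall after about 36 hours or remain clearly raised at 48, and the pair covers early and late patterns.
3. Check the timing in your rats. Results are mixed between laboratories, and these hours rest on limited work with one protein agent in other species. If animals are available, stagger subgroups across 2, 6, 12, 24, 36, 48 and 72 hours, within blood limits and humane endpoints. Keep the earliest clear rise and a later time that is still elevated.
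4. Draw from catheterized vehicle controls at identical times, so that surgery and handling affect both groups equally.
5. Look for agreement across the panel, giving troponin the most weight. The other two markers also leak from skeletal muscle.
6. Treat blood collected at euthanasia as an extra. It may still show a rise, but a normal value cannot exclude earlier injury.
7. Fix some heart in glutaraldehyde for electron microscopy, including tissue from rats euthanized for illness. Routine sections and an early echocardiogram can look normal despite injury, so they cannot rescue mistimed draws or overrule raised troponin.

If nothing rises, report that no elevation was detected at the hours you sampled.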